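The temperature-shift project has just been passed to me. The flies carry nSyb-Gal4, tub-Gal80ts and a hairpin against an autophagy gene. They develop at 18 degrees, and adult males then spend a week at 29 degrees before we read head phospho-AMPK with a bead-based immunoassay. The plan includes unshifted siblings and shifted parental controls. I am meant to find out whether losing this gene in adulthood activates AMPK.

What changes when I warm these flies? The temperature rises, the target is depleted, and neurons begin expressing a hairpin. The shifted parents cover temperature, but nothing separates the last two changes. That matters because a driven hairpin with nothing to silence can give double or triple the usual head phospho-AMPK. Another hairpin against my gene would leave the same ambiguity.

So I need the same Gal4 and Gal80ts combination crossed to a luciferase hairpin, matched in background, vector, hairpin type and landing site. I will add two hairpins against genes unconnected to AMPK, shift everything together, and read phospho-AMPK, total AMPK and a reference protein in one run.

Using shifted flies, I will divide the normalized knockdown signal by the luciferase-hairpin signal, test that contrast and report its confidence interval. Luciferase-hairpin divided by driver-only will estimate the artifact, which I need to check because the slim evidence for it comes from blots. Only a rise clearly beyond the control hairpins will suggest specificity, and I would then confirm it with neuronal CRISPR.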